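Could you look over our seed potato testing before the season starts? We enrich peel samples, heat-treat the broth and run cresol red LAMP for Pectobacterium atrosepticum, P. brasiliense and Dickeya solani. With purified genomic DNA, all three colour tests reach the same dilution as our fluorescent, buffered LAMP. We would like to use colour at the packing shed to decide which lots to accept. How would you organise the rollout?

First, establish each assay's limit in actual peel enrichments. Spike clean peel with 1 to 10,000 CFU per portion in replicated tenfold steps, process it normally, and run both formats. Check unchanged tubes on a gel in a separate room, where a ladder exposes amplification that released too little acid to turn the dye.

Your genomic DNA comparison cannot exclude this, because a single primer set may struggle only in sample extract. Until an assay matches buffered LAMP in peel, send its negatives back for buffered testing before accepting a lot.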